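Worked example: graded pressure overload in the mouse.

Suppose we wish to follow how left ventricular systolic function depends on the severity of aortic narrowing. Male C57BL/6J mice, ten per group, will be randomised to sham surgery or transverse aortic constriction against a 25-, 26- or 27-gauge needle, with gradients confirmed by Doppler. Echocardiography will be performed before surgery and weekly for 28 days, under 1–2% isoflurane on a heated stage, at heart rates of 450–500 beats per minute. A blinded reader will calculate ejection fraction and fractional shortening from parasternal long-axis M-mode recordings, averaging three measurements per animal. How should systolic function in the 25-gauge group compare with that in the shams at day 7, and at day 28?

Both endpoints come from the same pair of cavity diameters. M-mode ejection fraction is calculated from the measurements that give fractional shortening, so the two provide essentially one observation of how far the inner wall moves.

Would that miss anything important? Constriction loads the whole ventricle, so overlooking an isolated patch of damage is less of a concern than after infarction. The greater difficulty is geometry. A pressure-loaded wall thickens, and a thicker wall displaces its inner surface further for the same fibre shortening. Longitudinal shortening, which depends heavily on the vulnerable subendocardium, can also decline while the cavity diameter changes normally. This would matter little in a dilated, failing heart. However, the 25-gauge needle leaves the widest opening and imposes the mildest load, so any deficit in this group should be small enough for hypertrophy to conceal. Blinding, averaging and controlling heart rate improve the measurement but cannot remove that effect.

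At day 7, expect ejection fraction and fractional shortening close to sham values, roughly 55–65% and 28–35% respectively, despite a clearly raised Doppler gradient. At day 28, expect thicker walls, with both indices still preserved or only modestly reduced. With ten mice per group, a fall of a few percentage points could easily go undetected. Clear declines are more likely with the tighter bands, especially 27-gauge.

The 25-gauge hearts will therefore probably look much like shams at both times, but the supported conclusion is preserved ejection fraction. Whether their muscle shortens normally needs another measurement. Record high-frame-rate long-axis B-mode loops at the same sessions for longitudinal strain, and use wall thicknesses to calculate midwall shortening. Reduced values alongside a normal ejection fraction would reveal a systolic deficit that the planned endpoints missed, although separating weaker muscle from greater afterload would require pressure–volume measurements.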